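Glance at feed mill invoices and farmer interviews that name the same dairy herds, and you might think you had found everyone using important antimicrobials in feed. But veterinarians also sell these products directly. Those sales bypass the mill, and farmers can leave them out too, so both counts fall short.

Now take herpes simplex. Block its polymerase with drugs, or delete the gene, and infected cells no longer raise their transfer RNA. Genome replication looks essential, yet another nonreplicating mutant still provokes the rise. The first two approaches possibly mislead because each leaves very little viral RNA.

What connects these cases is that one fault can deceive all the witnesses at once.

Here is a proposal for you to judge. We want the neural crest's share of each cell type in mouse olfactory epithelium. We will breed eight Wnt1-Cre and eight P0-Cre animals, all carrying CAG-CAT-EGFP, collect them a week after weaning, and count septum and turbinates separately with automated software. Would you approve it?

Look for what stays constant between the groups. Every count passes through one reporter, and whatever it hides stays hidden however many mice we add. The drivers correspond to our invoices and interviews, and descendants without fluorescence to the veterinary sales. We could assign a share of zero to a population that has crest ancestry.

Receptor neurons are the ones at risk. CAG-CAT-EGFP can skip them under both drivers while lighting up the cells around them, but P0-Cre with ROSA26-lacZ labels a portion. Other laboratories' results are mixed, so have the proposal test this. Ask for ROSA26-lacZ crosses from the outset, with antibody detection of both reporters. Ask for evidence of recombination at the stage when these drivers work. And require germline Cre controls of the same age, disregarding negatives in any cell type whose labelling falls well short of 100%.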